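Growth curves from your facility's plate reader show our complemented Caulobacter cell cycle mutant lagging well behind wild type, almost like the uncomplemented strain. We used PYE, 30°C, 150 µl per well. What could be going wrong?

If wild type grew normally on the same plate, the reader and medium are probably fine, and my first suspicion is that the complementing gene isn't expressed at the right level. For an inducible construct, check that inducer was in both the starter and the wells. Typical full induction uses 0.2 to 0.3% xylose or 0.5 mM vanillate, and Caulobacter consumes both, so low doses can run out. Too much or mistimed expression of a cell cycle protein can also resemble the mutant, especially from a replicating plasmid. In that case, use a single integrated copy under the native promoter.

Next, consider whether the cultures were treated equally. Antibiotic given only to the complemented strain can slow it considerably, so compare it with wild type and mutant carrying empty vector under the same selection. An old starter, or one full of filaments, also supplies fewer viable cells per OD unit. A late rise with a normal slope on a log plot points to the inoculum, whereas a shallower slope means a real growth defect. You can check that in your existing data.

For the next run, dilute exponential starters from three independent colonies to an OD660 of about 0.02. If applicable, test no inducer and 1%, 10% and 100% of the usual dose. Your 150 µl and 30°C are reasonable. Shake continuously, fill the outer wells with medium to limit evaporation, and read every 10 to 15 minutes for 24 hours.

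Grow the same strains in shaken flasks that day and examine them by phase contrast, since shape is often a better test of rescue than OD. Wild type should double in roughly 90 minutes. Rescue in flasks alone suggests poor aeration or attachment in the wells, so try 100 µl or a 24-well plate. If the cells remain abnormal in both, sequence the construct and blot for the protein. Should those look right, repair the native locus to distinguish a polar or dominant allele from a mutation elsewhere.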